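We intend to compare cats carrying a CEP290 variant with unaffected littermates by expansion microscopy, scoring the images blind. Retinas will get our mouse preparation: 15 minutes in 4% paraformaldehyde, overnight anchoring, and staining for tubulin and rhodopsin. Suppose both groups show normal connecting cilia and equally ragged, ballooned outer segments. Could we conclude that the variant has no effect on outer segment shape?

Age and background often confound these comparisons, but littermates take care of most of that.

However, both groups pass through one borrowed preparation, and the structure being scored is a delicate one. If processing deforms such a structure in every specimen, real differences disappear beneath the shared damage, even while tougher parts nearby look perfect.

Dog outer segments break and swell after that brief fixation, probably because their stacked membranes aren't held firmly enough, yet the cilia appear normal. Cats may behave likewise, and ragged controls would point that way. So no: you could be dismissing a real defect.

In dogs, the remedy is to fix the eyecup for 3 hours in 4% paraformaldehyde, followed by 24 hours in 2%. Outer segments survive better, expansion stays near fourfold, and centrin and CEP290 keep their positions. Try this beside your present schedule on matched unaffected cat tissue, staining for rhodopsin and cone arrestin. Compare genotypes only once the expanded controls resemble an unexpanded section, and you have confirmed expansion from the gel's diameter.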